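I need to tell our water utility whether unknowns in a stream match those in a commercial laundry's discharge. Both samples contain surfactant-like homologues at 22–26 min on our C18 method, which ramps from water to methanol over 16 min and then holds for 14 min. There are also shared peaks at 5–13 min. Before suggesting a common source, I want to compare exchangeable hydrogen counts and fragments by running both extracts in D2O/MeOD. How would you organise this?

Most people would copy the existing retention times into the new method and change only the masses. That should serve for your early peaks, but it could lose the homologues on which your comparison rests. Surfactants with a polar head and long apolar tail can jump from the methanol hold to near the gradient's end in D2O/MeOD, arriving sharper and up to about 10 min sooner.

First, divide your targets into gradient and hold groups, and flag the likely surfactants. Give the gradient group about ±0.4 min initially.

Second, and most importantly, let every hold target's acquisition and matching window run from 14 min to past its usual time. Examine 16–19 min first. Leave the later portion in place for compounds that do not shift.

Third, build an inclusion list, because you should expect around half your usual signal. With n hydrogens bound to O, N or S, [M+D]⁺ lies (n+1) × 1.00628 above the ordinary protonated ion, and [M−D]⁻ lies (n−1) × 1.00628 above the ordinary deprotonated ion. Use an isolation width near 1 m/z. Take care over carbon-13 signals, just 0.0029 Da short of one deuterium shift.

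Fourth, inject standards under both conditions, including strongly retained surfactants. Graph their deuterated times against their ordinary times and tighten each group's windows independently. Support for the jump comes from few columns and matrices, so check its direction and size in both of your extracts too.

Fifth, accept a partner only when its accurate mass and fragments correspond and its homologues move consistently. A fragment can collect deuterium in the collision cell even from an unlabelled precursor.

Finally, compare counts and spectra between laundry and stream. If a homologue is missing, go back through the earlier full scans before adding run time. A weak negative ion can vanish altogether, so absence alone does not show that the sources differ.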